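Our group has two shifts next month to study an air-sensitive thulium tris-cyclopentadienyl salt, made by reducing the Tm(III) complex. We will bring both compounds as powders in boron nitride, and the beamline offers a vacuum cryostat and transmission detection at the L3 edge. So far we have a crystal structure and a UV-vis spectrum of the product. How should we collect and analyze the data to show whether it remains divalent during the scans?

You can use the usual comparison of white lines, the main absorption peaks. That comparison is weak for 4fⁿ5d¹ ions, such as Ho(II) in this ligand family, whose peaks barely move on reduction. Your metal is thulium, and Tm(II) here is 4f¹³5d⁰. Its white line should lie 7–8 eV below that of Tm(III), so the two are readily resolved.

1. Load and seal both powders in a glovebox. Prepare a spare product holder that will never be exposed to air.
2. Measure both compounds with identical settings and a simultaneous calibration foil. Work under vacuum at 100 K or below with an unfocused beam to limit damage, and save repeated scans separately.
3. Align the scans to the foil, subtract the pre-edge background and normalize each edge step in the same way.
4. Locate each white-line maximum, where dμ/dE = 0. A dominant product peak 7–8 eV below the precursor's identifies Tm(II).
5. Inspect the product spectrum at the precursor's peak energy. A second peak there indicates Tm(III). Compare early and late scans before averaging, because growth of that peak at the expense of the lower one shows oxidation during measurement. If that happens, reduce the flux and move to a fresh spot.
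6. Expose one measured sample to air and scan it again. Intensity should move from the lower peak to the trivalent position.

If the lower peak dominates and stays steady until air exposure, report that the complex was predominantly divalent in the beam. Calibrate with known mixtures if you want to quote purity. UV-vis on recovered material kept away from air can corroborate the assignment, though recovery losses and scattering by boron nitride make it only semiquantitative.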